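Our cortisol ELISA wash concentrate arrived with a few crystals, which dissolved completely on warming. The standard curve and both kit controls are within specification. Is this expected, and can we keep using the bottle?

Yes, that's expected, and you can keep using the bottle. Wash concentrates contain enough salt to crystallise during cold shipping or storage, and redissolving it restores the original composition. Your curve and controls confirm that the assay is working.

Store it as the kit insert directs. If crystals return, warm it to room temperature or briefly in a 37°C bath and mix gently until clear. Always do this before measuring any out, so that both the diluted buffer and the remaining concentrate stay at the right strength.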